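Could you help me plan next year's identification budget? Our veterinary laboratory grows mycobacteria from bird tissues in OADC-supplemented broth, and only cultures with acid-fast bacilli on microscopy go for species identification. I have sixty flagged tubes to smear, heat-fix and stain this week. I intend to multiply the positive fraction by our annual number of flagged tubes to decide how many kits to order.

A quick estimate from those slides would probably leave you short of kits and leave real isolates unidentified. Heat does a poor job of attaching broth smears, even with albumin present, so some positive tubes would look empty after rinsing. Adding UV-C turns the albumin you already have into the adhesive you need.

First, spread 30–50 µL per 1 cm circle, dry thoroughly and fix for 2 hours at 65°C. Next, place the slides face up without covers in a UV-C crosslinker for 10 minutes at around 3.5 mW/cm². If you lack one, close your biosafety cabinet and run its germicidal lamp over them for 4 hours or more. Then stain, still handling them as viable.

Try several exposure times on one known positive before committing all sixty, using triplicates and paper-shielded partners. Take the shortest that gives plentiful, strongly stained bacilli in blinded counts. Check a sparse sample too, as UV can weaken staining. Include sterile broth, since false-positive rates are not established. Base your order on the fraction positive after UV-C.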